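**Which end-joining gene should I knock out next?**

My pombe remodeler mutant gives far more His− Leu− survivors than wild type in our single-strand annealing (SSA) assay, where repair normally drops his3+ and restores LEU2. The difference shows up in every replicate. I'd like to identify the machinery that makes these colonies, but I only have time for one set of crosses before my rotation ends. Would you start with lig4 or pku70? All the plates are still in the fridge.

Sequence some of those colonies before choosing. Both crosses assume that they arose by end joining, and so far you only know that they didn't grow on two replicas. Colonies with a correct SSA product can score Leu−, potentially accounting for your entire excess. That error would recur in every replicate.

Go back to the nonselective plates and pick at least 10–20 double negatives from each strain. Amplify and sequence the reporter junction, running the parent and a Leu+ colony alongside. Score SSA when LEU2 is intact and the DNA between the repeats is gone. Score end joining when you can actually see such a junction. Anything that won't amplify remains unresolved.

Call the SSA fraction of the tested colonies f, and redo your numbers, allowing for uninduced background:

SSA among survivors = (His− Leu+ + f × His− Leu−) / total colonies.

Put a binomial interval on f. Even if all of 20 picks were SSA, the 95% lower limit would be about 83%, so pick more if you care about a minority route.

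If you find mostly end-joining junctions, your plan is sound, and lig4 is a direct test of classical end joining. That could well happen, as the evidence for hidden SSA is narrow and may not extend to your mutant.

If you find mostly SSA, spend your remaining weeks on timing. Run qPCR across the rebuilt junction at several times after induction, dividing by each strain's own 24-hour value. On the same DNA, run qPCR across the break against an uncut locus. You need both, because normalizing won't remove a delay caused by sluggish cutting.

Meanwhile, restreak confirmed SSA clones without leucine and leave them longer. Recovery would suggest a lag or reversible silencing. Present survival, timing and junctions separately, since poor survival with late, normal products supports inefficient SSA without implying extra end joining.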